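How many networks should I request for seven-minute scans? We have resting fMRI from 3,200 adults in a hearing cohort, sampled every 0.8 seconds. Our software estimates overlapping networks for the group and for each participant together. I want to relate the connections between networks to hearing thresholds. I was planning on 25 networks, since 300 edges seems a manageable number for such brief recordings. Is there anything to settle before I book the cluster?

Run stochastic PROFUMO at 100 and 150 modes, keeping 25 as a reference. In cohorts like yours, larger fits tend to give sparser connectivity that agrees far better between people, even with brief scans. A coarse mode squeezes several distinct signals into one time course, which probably generates spurious edges. Larger fits retain the broad networks and add overlapping modes for their parts.

Above all, count the non-empty, non-artefactual modes in both group and individual results. Classic PROFUMO may leave only about 40, and changing versions is no guarantee. Use the whole cohort, skip subject-level SVD reduction, and aim for about 5 mm FWHM smoothness across cortex and subcortex alike.

Match the maps one to one with the reference, retaining the unmatched modes too. Compute partial correlations with Tikhonov regularisation of 0.01, take atanh(r), and correlate upper triangles between participants.

The group prior could inflate that agreement, so repeat with time courses regressed without it and check that split halves identify individuals. Then pick the dimensionality by cross-validated prediction of a trait outside your hearing analysis.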